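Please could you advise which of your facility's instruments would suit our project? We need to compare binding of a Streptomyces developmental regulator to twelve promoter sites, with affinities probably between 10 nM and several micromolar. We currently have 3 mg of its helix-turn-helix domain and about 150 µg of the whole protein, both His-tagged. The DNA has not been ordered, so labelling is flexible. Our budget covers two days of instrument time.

I'd book a plate reader with fluorescence polarisation and measure the whole protein in a competition assay. Many Streptomyces regulators bind as dimers, so the isolated helix-turn-helix domain could give misleading affinities and rankings. Competition makes 150 µg ample.

- Order twelve unlabelled duplexes of about 30 to 40 bp, a scrambled control and a fluorescein-labelled version of your best site.
- On day one, titrate protein against 2 nM probe in black, low-binding 384-well plates at 20 µL per well. Start with 20 mM HEPES pH 7.5, 100 mM NaCl, 1 mM DTT and 0.01% Tween 20, plus any known effector, such as c-di-GMP for BldD. Read at 30 and 60 minutes to check equilibration.
- On day two, use enough protein to bind about 60% of the probe and titrate each competitor from 1 nM to 50 µM, with twelve points in triplicate. Fit an exact competition model to obtain Kd values.

For a 30 kDa protein at 50 nM, the competitions consume about 15 µg. Use the domain for practice runs and a comparison.

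Microscale thermophoresis is a good fallback if the polarisation change is too small. SPR is better if you need kinetics, although two days would be tight, and ITC would need too much whole protein. Please confirm instrument availability and filters before ordering the label.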